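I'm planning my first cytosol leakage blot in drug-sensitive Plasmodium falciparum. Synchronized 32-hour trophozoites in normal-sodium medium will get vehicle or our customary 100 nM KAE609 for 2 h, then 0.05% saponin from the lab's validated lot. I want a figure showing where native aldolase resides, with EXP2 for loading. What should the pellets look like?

With any customary dose, first ask what it was established on. A strength that suits one responder can leave another looking inert, much as a biotin pulse that labels proteins in cell lines can give nothing detectable in primary T cells. In your assay, a cytosolic enzyme can partly remain at 100 nM and seem organellar, although 1 µM releases it entirely.

That error requires a target that is harder to release than the reference. Your target is aldolase, the reference itself, which can leak completely at your dose. Your parasite stage, medium and saponin are also the ones that its release calls for.

Expect aldolase in the vehicle pellet, little or none after treatment, and EXP2 in both. Go ahead at 100 nM, add saponin without washing out the drug, wash twice in PBS, and load equal parasite equivalents.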